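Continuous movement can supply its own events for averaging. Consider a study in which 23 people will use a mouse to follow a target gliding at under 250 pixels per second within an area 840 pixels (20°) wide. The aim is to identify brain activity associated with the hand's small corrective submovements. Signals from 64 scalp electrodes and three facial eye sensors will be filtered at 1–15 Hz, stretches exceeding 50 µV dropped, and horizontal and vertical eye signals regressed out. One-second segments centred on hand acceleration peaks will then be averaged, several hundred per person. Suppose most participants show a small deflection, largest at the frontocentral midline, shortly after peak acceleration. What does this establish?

Averaging preserves whatever keeps a consistent timing relative to the chosen event. With several hundred segments, unrelated activity shrinks roughly twentyfold, allowing a small potential tied to hand acceleration to emerge.

The eyes are also following the target, so could they supply the deflection? They would need to produce a signal that is locked to the hand, survives cleaning and peaks frontocentrally. At 42 pixels per degree, the target moves at under about 6° per second, which is easy for smooth pursuit. The resulting eye voltage changes slowly and falls mostly below the 1 Hz cutoff. Blinks and catch-up saccades are faster, but rejection removes the large ones and regression greatly reduces the rest. Any residue should be strongest near the eyes, with opposite signs on the two sides for horizontal movements, which fits poorly with a frontocentral midline maximum. A purely visual response is also a poor fit, since the gliding target supplies no abrupt onsets and responses to target or cursor motion should be largest over posterior scalp.

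The result therefore supports a brain potential time-locked to corrective submovements, present in most participants and peaking shortly after hand acceleration. Its distribution is compatible with medial frontal motor or performance-monitoring activity. The hand's own acceleration peaks have served as usable event markers in a task with no discrete stimuli.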